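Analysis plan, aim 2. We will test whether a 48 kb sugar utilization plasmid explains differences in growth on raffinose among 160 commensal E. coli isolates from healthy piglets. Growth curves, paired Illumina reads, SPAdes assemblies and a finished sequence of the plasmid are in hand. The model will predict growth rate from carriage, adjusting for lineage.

Searching each assembly is the natural way to score carriage, but it can put carriers in the noncarrier group and distort the estimated effect. SPAdes sometimes discards a whole plasmid from both contigs and graph, although the reads could rebuild it. Before fitting the model, we will therefore map every apparent negative's trimmed reads to the plasmid and that isolate's assembly together. Nearly complete plasmid coverage, with a plasmid-to-chromosome median depth ratio resembling that of confirmed carriers, will count as carriage. Only adequately sequenced isolates lacking plasmid-specific coverage will enter the comparison group.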